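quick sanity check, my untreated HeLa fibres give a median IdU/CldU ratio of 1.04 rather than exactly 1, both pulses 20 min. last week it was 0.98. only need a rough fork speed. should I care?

No, 0.98 and 1.04 are both normal scatter around 1. A 4% difference is equivalent to less than a minute of a 20 min pulse.

For a rough speed, take fibres with both colours adjoining, multiply the median total length in µm by 2.59 kb/µm for spreads (2 for combing), and divide by 40 min. Around 0.7 to 1.5 kb/min is typical for HeLa.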